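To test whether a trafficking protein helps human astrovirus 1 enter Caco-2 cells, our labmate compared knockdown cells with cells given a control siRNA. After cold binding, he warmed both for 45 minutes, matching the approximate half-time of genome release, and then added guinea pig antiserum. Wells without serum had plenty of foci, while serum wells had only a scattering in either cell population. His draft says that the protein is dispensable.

That conclusion is premature, because he probably added serum too soon to see a difference. Genome release sets no upper limit on the time needed to escape antibody. For this virus, half-escape can take around an hour with a monoclonal and two with polyclonal serum. His own reagent needs its own curve. Using control cells, he should add that serum at 0, 30, 60, 120, 180 and 240 minutes, confirming almost no foci at zero. He should repeat the comparison where counts reach half the serum-free value, normalizing each population to its own serum-free wells.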